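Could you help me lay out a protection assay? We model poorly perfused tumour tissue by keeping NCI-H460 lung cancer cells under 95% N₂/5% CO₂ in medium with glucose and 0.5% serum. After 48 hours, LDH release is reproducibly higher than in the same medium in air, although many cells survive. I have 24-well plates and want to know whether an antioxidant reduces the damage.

Your existing conditions are suitable. Cutting serum can erase hypoxic injury in proliferating neuroblastoma cells supplied with glucose, seemingly by reducing the ATP spent on protein synthesis. NCI-H460 is a non-neuronal line in which cutting serum increases hypoxic death, and you already have measurable damage. Go ahead with a standard assay.

1. Seed matched plates at your established density. Assign replicate wells to vehicle and several antioxidant concentrations, keeping the solvent concentration constant.
2. Equilibrate your 0.5% serum medium under the nitrogen mixture for about 15 hours. Keep a matching portion in air with 5% CO₂.
3. Immediately before exposure, replace the old medium with 500 µL per well of the appropriate portion, containing antioxidant or vehicle.
4. Include cell-free blanks of each medium. Reserve separate maximum-release wells for every condition, since oxygen and treatment can both alter cell number.
5. Incubate the hypoxic and normoxic plates for 48 hours, confirming that the chamber stays sealed.
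6. Lyse the maximum wells with Triton, collect all supernatants, and measure LDH within the linear range of the assay.
7. Calculate percent release as 100 × (sample − blank)/(maximum − blank).
8. Add the antioxidant to some untreated lysate to check that it does not interfere with the enzyme or the detection chemistry.
9. Repeat on independent days and compare each concentration with hypoxic vehicle. Use the normoxic plate to detect toxicity from the compound itself.

Responses to serum vary among laboratories and cell lines, and the neuroblastoma effect is documented in just one line. You can confirm the direction in your own stock by adding a few 10% serum wells, with their own blanks and maxima, to the first run. There is no need to delay the experiment for this. A reproducible fall in release, without assay interference, supports protection in your model.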